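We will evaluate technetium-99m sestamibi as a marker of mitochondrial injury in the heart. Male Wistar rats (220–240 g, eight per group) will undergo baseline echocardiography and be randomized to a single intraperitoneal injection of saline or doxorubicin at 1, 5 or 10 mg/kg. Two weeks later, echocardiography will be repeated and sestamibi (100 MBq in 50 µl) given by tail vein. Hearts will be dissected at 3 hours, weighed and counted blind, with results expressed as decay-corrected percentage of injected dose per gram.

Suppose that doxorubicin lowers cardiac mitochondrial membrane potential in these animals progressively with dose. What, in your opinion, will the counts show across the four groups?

Sestamibi is a lipophilic cation held in mitochondria by their negative potential. At equilibrium, a loss of roughly 18 mV halves accumulation, and three hours allows poorly retained tracer to wash out.

Delivery also depends on blood flow, which doxorubicin could alter. However, the initial share of the dose follows the heart's share of cardiac output, which autoregulation tends to preserve. Masking a halving of retention would require roughly doubled delivery, which is implausible, while reduced perfusion would reinforce the decline.

Weight loss at 10 mg/kg could raise dose per gram, but a rough 10 to 20% effect would only soften a substantial fall, and whole-heart uptake provides a check.

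Each heart may hold roughly 1 to 2 MBq, enough to cause dead-time losses in a well counter and compress group differences. Letting samples decay into the linear range avoids this.

The counts should therefore fall progressively with dose, being highest with saline, slightly and perhaps undetectably lower at 1 mg/kg, clearly lower at 5 mg/kg and lowest at 10 mg/kg. The decline may appear at doses that leave echocardiography normal, although counts alone cannot assign all of it to membrane potential.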